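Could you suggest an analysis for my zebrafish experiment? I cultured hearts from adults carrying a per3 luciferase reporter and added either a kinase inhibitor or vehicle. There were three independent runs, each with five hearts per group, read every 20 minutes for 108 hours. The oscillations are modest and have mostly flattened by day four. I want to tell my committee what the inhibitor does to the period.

First establish whether the answer depends on how you measure period. With so few weak cycles, changing waveform can move peaks, troughs and flanks differently, even producing significant effects of opposite sign. Hearts can share that bias, so small p-values won't protect you.

1. Remove spikes and the first 12 hours, subtract a centered 24-hour moving average, smooth over three hours, and keep hours 24 to 96.
2. Separately, remove an exponential trend from the raw traces and report the fraction per group whose circadian spectral peak exceeds a 1/frequency² background. Barely rhythmic controls make a poor reference.
3. Obtain five periods per heart: τ from y = A·exp(−kt)·cos(2πt/τ + φ), and the mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings.
4. Test each estimator's group difference separately, using 10,000 label permutations within runs and a Bonferroni correction.

Show your committee all five differences. Matching signs support a direction, even if some miss significance. An effect in just one is tentative. Opposing significant effects mean that no consistent change was established. No estimator is known to be best, so check with another reporter or longer recordings.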